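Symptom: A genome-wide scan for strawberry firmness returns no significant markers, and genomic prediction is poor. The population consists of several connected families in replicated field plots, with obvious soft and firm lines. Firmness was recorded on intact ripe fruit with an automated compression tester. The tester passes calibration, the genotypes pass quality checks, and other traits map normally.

Possible cause: Compression can lose genetic signal, perhaps by mixing skin and flesh properties with berry size and turgor.

Remedy: Train assessors together, then score fresh fruit on separate nine-point scales for skin strength (thumb rub) and flesh firmness (gentle squeeze). Adjust each for assessor and picking date, and scan each separately.

Check: Evidence is limited, and hands may struggle among uniformly firm lines, so compare methods in your population. Retain both scores as primary traits unless the tester equals their heritability and cross-validated prediction accuracy, however well the methods correlate.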